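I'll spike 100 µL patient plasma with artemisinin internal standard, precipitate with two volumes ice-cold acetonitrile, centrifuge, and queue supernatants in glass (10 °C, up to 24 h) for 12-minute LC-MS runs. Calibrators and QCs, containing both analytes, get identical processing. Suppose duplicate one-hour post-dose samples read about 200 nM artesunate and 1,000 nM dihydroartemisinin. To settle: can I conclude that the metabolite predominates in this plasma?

Artesunate is an ester that hydrolyses to dihydroartemisinin, so I need to ask whether handling could have manufactured this ratio. The two total 1,200 nM. For them to have started equal, artesunate must have fallen from 600 to 200 nM, a two-thirds conversion. In roughly 67% acetonitrile at 10 °C, with the esterases precipitated, I'd expect far less over 24 hours. Conversion on that scale would also show as drifting responses in calibrators and QCs across the queue. Those wouldn't reveal hydrolysis before extraction, but losing two-thirds there would take substantial warm storage.

I also wonder about haem iron, since patient plasma can be haemolysed, especially in malaria. Organic solvent can expose that iron, which destroys the peroxide bridge in both analytes and the internal standard, and clean calibrator plasma wouldn't reproduce this. It could seriously distort absolute concentrations. However, it doesn't turn artesunate into dihydroartemisinin, and the shared internal standard cancels from their ratio. Erasing the difference would require fivefold better survival of the metabolite, which is unlikely given its equally vulnerable peroxide. I'd look at the internal standard areas in patient extracts before quoting exact concentrations.

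So yes, I can conclude that dihydroartemisinin predominates in this plasma, at roughly five to one on a molar basis. That is also what I'd expect an hour after dosing, given how rapidly artesunate is hydrolysed in the body.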